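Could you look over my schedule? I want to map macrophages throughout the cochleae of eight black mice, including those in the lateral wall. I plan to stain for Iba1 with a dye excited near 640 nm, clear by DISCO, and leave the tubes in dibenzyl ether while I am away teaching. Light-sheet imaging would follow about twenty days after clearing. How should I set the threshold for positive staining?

Most people would start by keeping whatever is brightest, but on your schedule that could select an unlabelled stria vascularis. Almost all immunostained, DISCO-cleared cochleae from pigmented mice acquire nonspecific strial fluorescence once they have spent more than one to two weeks in dibenzyl ether. It is mainly far-red and near-infrared and can exceed the true label, so raising your threshold could remove the macrophages first.

Change the preparation before you leave. Decalcify and stain, then dehydrate at room temperature in 20, 40, 60, 80 and 100% ethanol, allowing an hour for each. Follow with fresh absolute ethanol overnight and at least one night in ethyl cinnamate. You will lose a little transparency, but signal and background can remain stable there for up to several weeks.

Include cochleae without primary antibody, imaging them on the first day and on your return with unchanged settings. A strial increase in those is nonspecific.

DISCO would require imaging within a week. Since you will be away, use ethyl cinnamate and set your threshold against the controls.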